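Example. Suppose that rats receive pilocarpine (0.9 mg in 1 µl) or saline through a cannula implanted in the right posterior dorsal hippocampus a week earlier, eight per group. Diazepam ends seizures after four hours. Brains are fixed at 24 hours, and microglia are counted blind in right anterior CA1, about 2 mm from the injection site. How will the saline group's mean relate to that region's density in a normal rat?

A saline rat differs from a normal rat in having undergone surgery, carried a cannula for eight days and received a small injection. These are shared with the pilocarpine group, but they do not cancel against an untouched animal, so the question is whether their effects reach the counted field.

The main concern is implantation injury. A cannula kills cells along its track and recruits microglia, and that reaction will still be present at eight days. However, the increase in cell number is concentrated within roughly a few hundred micrometres of the track. Anterior CA1, about 2 mm away, lies several times farther out. Severed fibres can provoke more distant responses, but a narrow posterior track should remove only a small share of this region's input. A substantial rise would require something more extensive, such as haemorrhage or infection, and nothing suggests either.

The injection is a smaller concern. One microlitre of saline causes local distension but neither seizures nor widespread damage, and diazepam, if also given to controls, is unlikely to alter microglial numbers appreciably within a day. Subtle changes in shape or activation markers are more plausible than a change in cell count.

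The saline mean should therefore be close to the normal density for anterior CA1, given the same staining and counting method, with any excess probably small relative to variation between rats. It is a reasonable baseline for the pilocarpine comparison.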